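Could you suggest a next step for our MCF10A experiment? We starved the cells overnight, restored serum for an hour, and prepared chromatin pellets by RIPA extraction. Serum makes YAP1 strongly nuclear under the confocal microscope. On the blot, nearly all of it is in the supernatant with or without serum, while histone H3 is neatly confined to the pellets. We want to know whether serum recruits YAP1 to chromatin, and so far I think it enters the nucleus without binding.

Your YAP1 is nuclear in fixed cells but soluble after RIPA, which can strip it from chromatin. The blot may therefore reflect extraction. H3 binds too tightly to reveal such a loss.

Repeat both conditions with and without the reducible crosslinker DSP. Some labs see major washout and others do not, for unknown reasons, so this pairing tests it in your hands.

Cover each rinsed 10 cm dish with 6 mL of fresh 1 mM DSP in PBS for 30 minutes at room temperature. Quench for 15 minutes with 180 µL of 1 M Tris pH 8.0, then rinse. Extract in detergent buffer containing 6 M guanidine hydrochloride and no reductant, pellet at 15,000 × g for 10 minutes, and wash five times with PBS. Sonicate in LDS buffer with DTT and heat at 70°C for 10 minutes.

Look for retained YAP1, depleted actin and a trend matching your images. Before claiming binding, test for release by micrococcal nuclease. To show nuclear entry alone, ordinary nuclear fractionation backed by imaging remains suitable.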